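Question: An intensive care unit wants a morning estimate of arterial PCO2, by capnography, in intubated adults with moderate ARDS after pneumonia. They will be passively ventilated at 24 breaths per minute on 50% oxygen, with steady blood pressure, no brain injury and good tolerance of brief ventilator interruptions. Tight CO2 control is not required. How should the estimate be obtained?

Model answer: Oxygenation during any manoeuvre is a natural worry, but these patients tolerate interruptions. The weak point is that each sample gets very little time to come to resemble its source. A hurried sample can fall short by a variable amount, which no constant will repair.

Here each breath lasts 2.5 seconds, probably too little for gas to mix and slow units to empty. End-tidal PCO2 runs about 11 mm Hg low, and further in hypercapnia, so even a corrected figure can miss high values.

That gap should not be regarded as fixed dead-space dilution, because a long hold and expiration remove essentially all of it on average, even in non-severe ARDS. Set 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, giving a 4-second expiration, and leave the oxygen alone. Hold at end-inspiration for 10 seconds, then read PCO2 at the end of the first exhalation. Check for a plateau and no breathing effort, and restore the settings. Expect a value 1–2 mm Hg above arterial, with a standard deviation near 3. Since the supporting evidence is limited, validate against blood drawn just before the hold where possible.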